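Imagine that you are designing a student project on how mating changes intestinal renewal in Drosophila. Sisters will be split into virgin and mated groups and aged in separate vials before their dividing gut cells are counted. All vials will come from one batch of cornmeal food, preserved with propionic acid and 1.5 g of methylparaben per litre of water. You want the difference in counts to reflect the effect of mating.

Question 1. Why is a shared batch of food not enough to make this a fair comparison, and what should you add?

Answer. Vials that start alike need not stay alike. On the preserved cornmeal, malt and syrup food of one facility, a mucous film appears again and again in vials of virgin females. A likely, though unconfirmed, consequence is faster gut renewal in the controls, which could hide a rise due to mating. Add a daily look at the food in several vials of each group, and tally film by group. Continue for the whole ageing period at the project's own density, temperature and transfer interval. If you see none, stay with the recipe.

Question 2. Suppose film does appear. How would you find out whether more preservative helps?

Answer. Make a batch with methylparaben doubled to 3 g per litre of water. Flies can be kept on this, but that does not make it superior, so run four conditions together: virgin and mated females, each on usual and modified food. Match the solvent throughout. Score film and dividing cells, with the vial as the unit of replication because its flies share one surface. Track survival and egg laying too. Finally, compare division counts across the foods in mated vials without film, which shows whether the preservative alters renewal by itself.

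Question 3. What would you do with each possible outcome?

Answer. Less film and lower virgin counts, with no side effects, justify changing the food for both groups. Loss of film with unchanged counts in both groups suggests that film was not distorting the baseline. Persistent film or side effects call for trying fresh standard food every one or two days in both groups, followed by another check. Whenever a comparison had film in the virgin vials alone, redo it on film-free food, even if it showed the mating effect you expected.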